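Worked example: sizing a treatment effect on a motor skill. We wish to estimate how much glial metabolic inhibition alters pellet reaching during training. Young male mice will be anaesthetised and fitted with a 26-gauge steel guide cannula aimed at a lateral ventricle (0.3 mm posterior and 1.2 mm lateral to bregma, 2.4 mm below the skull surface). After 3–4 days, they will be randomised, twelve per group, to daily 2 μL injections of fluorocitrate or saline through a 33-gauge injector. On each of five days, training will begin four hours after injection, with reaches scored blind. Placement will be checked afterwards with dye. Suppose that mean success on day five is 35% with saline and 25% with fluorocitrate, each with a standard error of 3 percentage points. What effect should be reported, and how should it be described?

Report that fluorocitrate lowered day-five reaching success by 10 percentage points relative to saline, from 35% to 25%, with a 95% confidence interval of roughly 1 to 19 points. This is a relative reduction of about 29%.

The standard error of the difference is √(3² + 3²), or about 4.2 points. With 22 degrees of freedom, the margin is 2.07 × 4.2, or nearly 9 points, and t is about 2.4, giving p of about 0.03. The data support an impairment, although its size is loosely estimated.

Could injury from the recently implanted cannula be responsible? It would have to affect one group more than the other, or leave both too impaired for a difference to show. Both groups had the same surgery, recovery and injection volume, and randomisation followed implantation. The saline mice also reached 35% success, which leaves ample room to detect a deficit. The difference can therefore be attributed to the drug and described as poorer skilled reaching after five days of training under intraventricular fluorocitrate.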